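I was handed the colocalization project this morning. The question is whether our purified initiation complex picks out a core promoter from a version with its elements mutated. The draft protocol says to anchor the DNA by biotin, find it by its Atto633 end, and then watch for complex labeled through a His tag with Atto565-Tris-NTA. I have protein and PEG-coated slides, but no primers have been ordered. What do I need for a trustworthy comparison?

I will be calling any spot on DNA a binding event, yet each of those positions also holds Atto633, which reportedly can attract this protein label. Empty patches of slide have no such dye, so they cannot reveal that background. If true binding is p and independent sticking is a, I will see p + (1 − p)a. Supposing a were 0.25, a real contrast of 40% against 4% would read as 55% against 28%.

My first thought is to bleach, but the remnant would stay on the DNA. Moving the dye farther away leaves it reachable, and I would not expect PEG to keep two dyes apart. I need to be able to cut it off, which means designing for that today.

1. I will order the dye primer with an NdeI site about six bases from its 5′ end, and biotinylate its partner. Both templates must cut just once, keeping the full footprint and flanks anchored.
2. I will load and map the templates one after the other in the same field, with fiducial beads and low light, so that disappearance later means cleavage.
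3. I will digest without lasers or stage movement. To choose dose and time, I will first follow spot loss to a plateau beside a no-enzyme control. Roughly 95% removal is a reasonable target.
4. After flushing out enzyme, fragments, and buffer, I will reimage, correct drift, and drop any surviving spots.
5. I will start the movie, inject complex, and score the stored coordinates with a radius based on my own offsets.

Staining a spare digested chamber will tell me whether the DNA stayed put. The sticking evidence is thin, being qualitative and from a polystyrene-coated surface, so I will also try labeled complex and free label on cut and uncut mutant DNA. If they look alike, I can leave out the digest.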